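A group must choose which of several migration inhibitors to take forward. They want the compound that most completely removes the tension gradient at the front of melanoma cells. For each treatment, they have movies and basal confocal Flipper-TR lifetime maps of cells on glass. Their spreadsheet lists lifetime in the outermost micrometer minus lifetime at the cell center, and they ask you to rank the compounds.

**Question 1. Would a fully effective compound score zero in the spreadsheet?**

It probably would not. Even actin-arrested cells keep a high-lifetime rim 1–2 µm wide, apparently because the outline includes unadhered membrane, which reads about 0.25 ns higher. The protrusion gradient totals only about 0.2 ns, so complete inhibition could look partial, and differences between rims could reorder the candidates.

**Question 2. Which quantity should determine the ranking?**

Use the slope beyond the rim. Identify fronts and rears from edge motion, and bin lifetime every 0.5 µm by distance d from the edge. Discard the depth over which the pooled rear profile settles, beginning with 2–3 µm. Fit τ = a − G·d to each front out to 10–12 µm, using the same window for every treatment. Favor the compound that brings G closest to zero.

**Question 3. What should be confirmed before choosing?**

Persistently migrating controls should give roughly 0.01–0.02 ns/µm in front and almost nothing behind. Because the window is only an informed estimate, repeat the ranking with the cutoff 1 µm deeper and check that it holds.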